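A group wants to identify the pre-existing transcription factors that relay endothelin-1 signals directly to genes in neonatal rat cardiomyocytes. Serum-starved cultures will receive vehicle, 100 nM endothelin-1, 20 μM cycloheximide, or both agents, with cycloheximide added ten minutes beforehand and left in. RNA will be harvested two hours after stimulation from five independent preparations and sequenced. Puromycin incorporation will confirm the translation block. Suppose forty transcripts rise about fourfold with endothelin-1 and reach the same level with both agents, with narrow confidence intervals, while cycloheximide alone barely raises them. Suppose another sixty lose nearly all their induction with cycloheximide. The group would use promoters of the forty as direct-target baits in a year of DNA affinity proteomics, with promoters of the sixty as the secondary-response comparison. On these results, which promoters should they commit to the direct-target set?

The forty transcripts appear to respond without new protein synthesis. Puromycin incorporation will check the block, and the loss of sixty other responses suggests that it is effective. An effective block, however, removes the proteins that end a response as well as those that drive it. What would a gene that uses both look like after two hours? Its induction would start poorly in cycloheximide, but whatever RNA it made could go on building up while the normal response levelled off or declined. The final amounts might match, even though the drug alone did little. Five preparations would only measure that coincidence precisely.

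I cannot tell from one harvest whether any of the forty behave this way. Such catching up has been seen in a limited set of experiments on endothelin-treated cardiomyocytes, where a transcript can be inhibited by half at one hour and look unaffected at two, although the mechanism is uncertain. Promoters of those genes could send the proteomics after factors that are themselves newly made.

I would label the forty as resistant at two hours, with their class unresolved, and commit none for now. Quantitative PCR on the same four treatments at half an hour, one hour and two hours should separate them. Only genes that keep roughly 80% or more of their induction, both when they first rise and afterwards, would enter my direct-target set.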